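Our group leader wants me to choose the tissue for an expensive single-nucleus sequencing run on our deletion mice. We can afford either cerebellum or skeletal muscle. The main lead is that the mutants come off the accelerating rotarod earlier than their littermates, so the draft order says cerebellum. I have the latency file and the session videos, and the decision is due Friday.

Signing off now could spend our budget on a coordination defect these mice don't have. Controls might simply cling and ride around for longer.

I'll rescore each trial for its first full passive rotation, rotation count and end time, then compare genotypes on time before and after that rotation. Trials without one count entirely as walking. Keeping only the first portion could erase our phenotype.

Shorter walking would make cerebellum a reasonable choice. A gap arising afterward, with fewer rotations, would point to holding ability or motivation, and I'd want weights and grip tests before choosing muscle.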